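# A corannulyl-substituted 2,2′-bis(methylthio)biphenyl gives a dibenzothiophene under hot thiolate demethylation conditions

When you demethylate a 2,2′-bis(methylthio)biaryl with thiolate, you would naturally expect the dithiol, or the cyclic disulfide after air exposure. Instead, 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl loses one sulfur and closes to 2,8-bis(corannulyl)dibenzothiophene. This happens with a large excess of sodium tert-butylthiolate in dry DMF at 160 °C for 1 h under inert gas, followed by a 35% HCl quench. Expect the dibenzothiophene as the main product, in roughly 60% yield.

The mechanism is unknown, as is the factor that triggers the sulfur loss. It isn't established whether the closure extends to other conditions or other 2,2′-bis(methylthio)biaryls, particularly those without corannulene groups. In those cases, keep the dibenzothiophene as a candidate alongside the dithiol and disulfide.

The closure is easy to miss because all three products lack the SMe singlet and share the same symmetry and aromatic coupling pattern. Missing SH signals do not prove a disulfide, since the dibenzothiophene also lacks them.

Use the bay protons as supporting evidence. These lie ortho to the biaryl bond and show only couplings below 2 Hz. In dibenzothiophenes bearing corannulyl, bromo or boronate ester groups at positions 2 and 8, they give the most downfield signal, between δ 8 and 9 in CDCl₃. Don't assume that this shift alone excludes the dithiol or disulfide. A smaller shift doesn't exclude a closed ring either, as oxidation to the sulfoxide or sulfone moves the signal upfield by roughly 0.3–0.4 ppm.

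If you need an authentic sample, make it from the preformed ring. Bromination of dibenzothiophene at positions 2 and 8, Miyaura borylation and Suzuki coupling to attach the corannulyl groups give the same compound.

Before committing more material, count the sulfurs in a quenched sample by high-resolution mass spectrometry, for which MALDI works. Relative to the starting mass M, the dithiol is M − 28.031, the disulfide is M − 30.047, and the dibenzothiophene is M − 62.019. Check the isolated product by NMR too, so that you don't mistake a fragment ion for the product.

If the ring has closed and you need both sulfurs, try a cooler or shorter reaction first, although it isn't established that this prevents closure. Carry the product forward as a dithiol or disulfide only after confirming that it still contains two sulfurs.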